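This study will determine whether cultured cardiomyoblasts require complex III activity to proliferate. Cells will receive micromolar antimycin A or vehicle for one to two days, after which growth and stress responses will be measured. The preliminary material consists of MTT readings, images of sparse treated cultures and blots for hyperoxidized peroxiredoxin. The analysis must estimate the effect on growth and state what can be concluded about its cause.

**Design.** Each independent experiment will contain vehicle and a dose series of three antimycin lots from at least two suppliers. This is the essential control, because a fermentation product can have lot-specific activities that persist through any number of repeats and appear even when the target is saturated. Serum will be held constant, with confirmation in a second batch.

**Outcomes.** The primary outcome will be doublings, defined as log2(final nuclear count/initial nuclear count). We will report the difference from vehicle for every lot without pooling. EdU will assess DNA synthesis, and Annexin V/7-AAD will assess death. MTT will be secondary, since enlarged cells can mask cell loss.

**Markers.** Hyperoxidation will not count as evidence of equivalence, because it can rise with or without arrest. Unusually strong ATF4, CHOP or HO-1 on a shared blot will flag a lot, although no validated threshold exists.

**Decision rule.** Attribution to complex III will require agreement among lots at doses shown to block oxygen consumption, with myxothiazol as corroboration. Continued division under sustained blockade by any lot will mean that inhibition alone is insufficient here.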